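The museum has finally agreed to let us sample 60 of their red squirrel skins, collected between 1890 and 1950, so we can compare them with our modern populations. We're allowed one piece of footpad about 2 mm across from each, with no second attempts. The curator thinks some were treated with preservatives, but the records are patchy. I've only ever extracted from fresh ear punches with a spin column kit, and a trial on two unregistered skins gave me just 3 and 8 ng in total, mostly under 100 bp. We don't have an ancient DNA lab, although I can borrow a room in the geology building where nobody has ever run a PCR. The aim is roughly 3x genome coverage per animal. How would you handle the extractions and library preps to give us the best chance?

I would use an ancient DNA extraction and single-stranded libraries. Your trial yields are normal for old skins and may well support 3x, especially as standard columns lose many of the shortest fragments.

1. Use the geology room for everything before PCR, with bleached surfaces, dedicated pipettes, filter tips and fresh reagents. Never enter after handling modern squirrel DNA or PCR products that day.
2. Take the unregistered skins through to sequencing before touching the 60. Then work in batches of 8 to 12, mixing ages and localities, with extraction and library blanks.
3. Use a new blade per skin. Rinse each piece in ethanol, then water or TE, to reduce preservatives, and mince it. Assume arsenic or mercury is present when arranging protection and waste disposal.
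4. Digest overnight at 56 °C in about 180 µl of tissue lysis buffer with 20 µl of proteinase K (20 mg/ml). Add more enzyme if tissue remains, and freeze any residue for re-extraction.
5. Bind to MinElute columns with about ten volumes of a Dabney-style guanidine and isopropanol buffer. Elute twice in 20 µl, using low-bind tubes.
6. Put half into a Santa Cruz Reaction library, or SRSLY if you prefer a kit, without shearing. The other half is your second attempt.
7. Set cycle numbers by qPCR, amplify in another building with unique dual indexes, and clean up with about 1.5x beads, checking for adapter dimers.
8. Sequence one or two million reads each to estimate endogenous content, insert length and complexity. At 50 bp, 3x needs roughly 170 million unique mapped fragments, so budget for at least twice that many reads.

Where complexity is low, make another library, since deeper sequencing mostly adds duplicates. If the pilot libraries fail, send the real samples to an ancient DNA facility. When comparing with modern animals, use genotype likelihoods and repeat key results with transversions only, so that damage doesn't masquerade as lost diversity.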